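Excision repair sequencing is meant to show where cells cut out damaged DNA. I've been reading that some polymerases amplify fragments that never received an adapter, probably by priming on similar internal bases. Those get trimmed, and the cut seems closer to the damage. My general takeaway is that a readout can manufacture its own variants.

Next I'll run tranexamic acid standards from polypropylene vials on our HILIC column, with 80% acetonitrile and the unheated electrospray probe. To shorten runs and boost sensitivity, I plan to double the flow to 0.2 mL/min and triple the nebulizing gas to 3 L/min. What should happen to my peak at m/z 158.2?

I too must transform molecules to see them, and whatever takes a side route is subtracted from the expected product. My spray corresponds to the polymerase, and drug ions bearing acetonitrile to the shortened copies. I could mistake their diversion for weak ionization.

The analogy can't tell me which settings matter. For this drug on an unheated probe, though, both increases favor [M+ACN+H]⁺, so 158.2 may vanish while total signal grows. Bad reads get discarded, but these ions may buy me a roughly sixfold lower quantification limit. I'll scan both species on-column. If the adduct still leads at full drying, I'll quantify on 199.3 → 95.1, ratio it to a labeled standard's adduct, and check accuracy at my lowest level.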